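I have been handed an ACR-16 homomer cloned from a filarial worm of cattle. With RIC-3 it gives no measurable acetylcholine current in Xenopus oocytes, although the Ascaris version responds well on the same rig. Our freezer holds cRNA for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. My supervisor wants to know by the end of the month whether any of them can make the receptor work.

I must add the candidates to RIC-3 one at a time. Putting all seven in one needle is tempting, but helpers that each rescue a receptor can shrink or abolish its current together, perhaps by disturbing assembly or competing for translation. A flat trace from that mixture would eliminate none of them.

Most of my oocytes will therefore go to three groups: receptor and RIC-3 with NRA-2, with NRA-4, or with EMC-6. Even the two NRA proteins stay apart, despite being supposed partners. The other four candidates can wait. My controls will be the RIC-3 baseline and the Ascaris receptor.

I will inject 12.5 ng of each cRNA in 50 nL and test 12 to 15 oocytes per group with 100 µM acetylcholine, comparing groups on the same day through at least day three. I should expect only tens of nanoamperes.

The evidence for this shortlist is thin, so I will confirm the winner in another batch. A second helper stays only if the combination beats that winner.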